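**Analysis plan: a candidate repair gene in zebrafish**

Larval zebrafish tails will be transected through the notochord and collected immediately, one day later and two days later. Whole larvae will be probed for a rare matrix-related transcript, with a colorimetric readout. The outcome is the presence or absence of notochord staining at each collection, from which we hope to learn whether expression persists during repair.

Timing the stain by freshly wounded larvae, as is usual, risks false negatives later, because healing closes the reagents' route into the notochord. We will instead establish conditions on healed larvae, starting with proteinase K for 15 minutes, 10-minute washes in PBS containing 0.2% Tween, and about 24 hours of BM Purple with levamisole. These settings have only qualitative support from Xenopus, so we will adjust them to preserve tissue and keep sense controls pale. Intensity will not be treated as abundance, and apparent losses will require confirmation by hybridizing sections.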